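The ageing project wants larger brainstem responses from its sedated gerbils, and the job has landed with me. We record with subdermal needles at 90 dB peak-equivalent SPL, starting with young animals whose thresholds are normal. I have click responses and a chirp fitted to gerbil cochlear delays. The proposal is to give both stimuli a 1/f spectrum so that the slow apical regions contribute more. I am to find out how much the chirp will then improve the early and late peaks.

The combination of 90 dB and a 1/f tilt stands out, because strong low frequencies will reach the base too. In humans, a chirp appears to pull this off-frequency drive out of step with the on-frequency drive, reducing basal output. The tilt increases that penalty without adding percentage gain apically, so even the late wave benefits less than with white. I cannot assume the same balance in gerbils, and the mechanism is only inferred, but a delay-only prediction would hide any penalty.

I will keep a white pair alongside the pink pair, matching spectrum and energy within each. I will record every stimulus in quiet and with spectrally matched highpass maskers, using octave-spaced cutoffs extended to cover gerbil hearing. Successive subtractions will give me bands. I will align click and chirp within each, integrate absolute amplitude in windows set from gerbil latencies, and calculate 100 × (chirp − click)/click, bootstrapping over animals. If pink gives deeper basal losses that explain a smaller broadband benefit, I will recommend white. Older animals with hearing loss will need their own check.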